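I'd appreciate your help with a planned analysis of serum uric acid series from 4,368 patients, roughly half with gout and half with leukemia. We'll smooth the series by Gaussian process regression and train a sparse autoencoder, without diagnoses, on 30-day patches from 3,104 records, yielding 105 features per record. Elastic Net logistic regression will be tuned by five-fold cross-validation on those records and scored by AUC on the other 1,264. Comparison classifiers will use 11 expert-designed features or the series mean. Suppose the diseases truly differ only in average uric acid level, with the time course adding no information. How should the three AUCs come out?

If average level carries all the diagnostic information, the series mean already captures essentially everything a classifier can use. Richer feature sets can recover that information, but have nothing to add to it.

One concern is that 105 features could fit chance patterns and exaggerate performance. However, 3,104 records provide roughly 15 patients per diagnosis per feature, and Elastic Net shrinks uninformative coefficients. More decisively, the 1,264 test records take no part in autoencoder training or classifier tuning. Chance patterns will not carry over to them, so overfitting would slightly lower the test AUC and could not systematically raise it.

A second concern is whether the features retain absolute level. An autoencoder trained to reconstruct smoothed patches should do so, because level is a major source of their variance. It would lose that information if each patch were centred separately and its mean discarded, but no such step is described. Expert features for uric acid are also very likely to include the mean or a close proxy.

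The three AUCs should therefore be about equal, with the series mean matching or marginally exceeding the other two. How far they sit above 0.5 depends on the overlap between the diseases' average levels. Each AUC will have a standard error of roughly 0.01 to 0.015, so small differences in either direction would be unsurprising, but neither the learned nor the expert features should show a real advantage.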